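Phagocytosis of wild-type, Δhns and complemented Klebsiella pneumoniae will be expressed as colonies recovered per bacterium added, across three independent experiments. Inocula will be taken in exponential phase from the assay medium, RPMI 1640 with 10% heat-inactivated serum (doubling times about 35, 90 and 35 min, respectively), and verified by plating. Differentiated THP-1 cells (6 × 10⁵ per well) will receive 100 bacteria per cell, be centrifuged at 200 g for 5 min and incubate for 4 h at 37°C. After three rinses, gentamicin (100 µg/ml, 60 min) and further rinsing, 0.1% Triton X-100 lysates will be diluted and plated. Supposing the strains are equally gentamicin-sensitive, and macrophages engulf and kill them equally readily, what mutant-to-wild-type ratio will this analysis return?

The ratio will fall well below 1, perhaps to roughly 0.1–0.5, despite equal phagocytosis. Bacteria multiply in the medium throughout the 4 h, whereas the denominator counts only those added. Unrestricted, wild type would double about seven times and the mutant fewer than three, giving an endpoint population ratio near 0.05. Nutrient exhaustion, earlier uptake and macrophage saturation will narrow that gap, but macrophages will still encounter many more wild-type bacteria. Complementation restores growth, so it will falsely appear to confirm an uptake defect.

We will therefore shorten uptake to 15–30 min and correct for growth in parallel macrophage-free wells before attributing any difference to phagocytosis.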